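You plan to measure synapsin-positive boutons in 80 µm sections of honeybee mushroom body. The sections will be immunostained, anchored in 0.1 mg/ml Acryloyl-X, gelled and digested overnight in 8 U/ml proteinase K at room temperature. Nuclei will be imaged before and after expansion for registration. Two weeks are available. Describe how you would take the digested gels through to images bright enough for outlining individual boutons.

Distortion of the gel is the familiar worry, but the registered nuclear images will reveal it.

The important feature is that an aggressive treatment comes between the sample and its measurement. It is easy to assume that this erases every target, whereas physically secured features often endure. Thus the exon junction complex, which locks around RNA, can still be pulled down with it in a detergent that removes looser proteins.

Here the protease is the aggressor, and the gel holds the pieces. Treating those pieces as unstainable would leave only the original fluorescence, depleted and then diluted about 36-fold at 3.3-fold expansion, so faint bouton edges could be lost.

I would therefore stain again, which can substantially improve signal in digested bee brain. Exposed epitopes or retained primary fragments probably explain this. After washing out the protease in PBS, I would apply anti-synapsin at 1:50 with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C. I would wash, give secondary at 1:250 for two more cold days, wash again and expand in water.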